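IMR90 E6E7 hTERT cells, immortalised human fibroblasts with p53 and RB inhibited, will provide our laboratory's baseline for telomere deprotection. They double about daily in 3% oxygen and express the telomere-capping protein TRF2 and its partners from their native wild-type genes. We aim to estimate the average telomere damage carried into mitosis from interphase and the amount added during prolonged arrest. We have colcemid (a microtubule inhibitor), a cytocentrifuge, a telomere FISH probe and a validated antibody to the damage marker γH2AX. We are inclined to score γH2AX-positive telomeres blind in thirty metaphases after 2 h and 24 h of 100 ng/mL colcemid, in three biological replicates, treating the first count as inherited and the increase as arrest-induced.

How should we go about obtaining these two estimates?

The 2 h count has to stand for damage brought in from interphase, so could the collection itself add much? Arrest-induced deprotection develops over several hours as Aurora B-dependent signalling loosens TRF2's protection. These metaphases will have been arrested for about an hour on average, and two at most. Weakened or mutant TRF2 might give way that quickly, but these cells have their normal capping proteins, so I expect little contamination of the baseline.

Are the cells collected at 24 h a different population? With daily doubling, much of the culture reaches mitosis during treatment, and inhibition of p53 and RB reduces the chance that damaged cells are held back in G1. Later arrivals do spend interphase in colcemid, but it targets tubulin and is not expected to uncap interphase telomeres appreciably. Their staggered entry means arrest times range from almost zero to 24 h, averaging roughly twelve, or somewhat less with death and slippage. That would matter for an hourly rate, but the stated aim is an average, which the cells still arrested after a 24 h treatment provide.

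Might longer arrest change the scoring itself? Chromosomes become shorter, and γH2AX can appear away from telomeres, raising the possibility of chance overlap. However, telomeres occupy a small fraction of a spread, so a few scattered foci should rarely coincide with FISH signals at chromosome ends. Both samples receive the same preparation and staining.

Are thirty metaphases enough? If the standard deviation were, for illustration, five foci per cell, each mean would have a standard error of about 0.9, and their difference about 1.3. Three biological replicates should then resolve an increase of several foci while showing the variation between cultures.

None of these concerns seems likely to distort the two averages materially, and I am fairly confident in the design. Score thirty metaphases blind at each time in three replicates as proposed, taking the 2 h mean as inherited damage and the increase at 24 h as arrest-induced.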